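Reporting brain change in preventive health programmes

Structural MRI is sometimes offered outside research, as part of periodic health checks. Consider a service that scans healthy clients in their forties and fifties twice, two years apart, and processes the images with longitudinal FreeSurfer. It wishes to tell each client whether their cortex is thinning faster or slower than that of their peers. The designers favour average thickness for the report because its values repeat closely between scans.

Close repeatability does not establish that a measure can rank rates of change. A cortical average has less error than a typical region, but its true rates also vary less between people, by a similar proportion. Its reliability is consequently ordinary, or slightly better.

The service should evaluate S/(S + E/T) for each candidate measure. The slope variance S requires comparable adults with at least four scans covering more than four years. Their slopes are fitted in percent per year after adjustment for nonlinear age trends, sex and scanner. The error variance E is half the variance of percentage differences between scans days to weeks apart. T, the summed squared deviation of visit times from their mean, equals 2 here. Several cohorts should supply S and E, as the best measure in one often loses its place in another.

With two scans over two years in middle age, expect reliability below about a quarter, so personal rankings would mostly reflect noise. A six-year interval raises T to 18, cutting slope error variance ninefold if change is linear and visit errors are independent.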